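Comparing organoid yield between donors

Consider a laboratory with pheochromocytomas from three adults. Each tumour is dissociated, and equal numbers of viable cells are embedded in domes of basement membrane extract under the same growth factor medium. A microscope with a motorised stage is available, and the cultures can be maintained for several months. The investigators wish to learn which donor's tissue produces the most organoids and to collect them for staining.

A fair comparison depends chiefly on where one looks. In such cultures, migrating cells can give rise to organoids beyond the dome at about two weeks. Within it, a cellular web develops and, at about four weeks, draws together into a dense cluster. Counting only the dome could thus credit one donor with a false giant organoid and another with nothing.

Survey each well from wall to wall at 4×, including the floor and full gel depth, at seeding and weekly. Trace the starting dome, discount seeded aggregates and apply a common size threshold. List external organoids, internal organoid-like structures and dense clusters individually. Express yield as organoids per viable cell plated, by position and day, without the clusters. Slower donors may need nine weeks to reach passage.

Handling follows the same geography. Exchange medium gently by hand and search it before disposal. Gather medium and floor rinses ahead of matrix dissolution, stain clusters as a separate sample, and image the emptied well.

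Experience with this pattern is narrow, and each donor's scans should establish whether it applies.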